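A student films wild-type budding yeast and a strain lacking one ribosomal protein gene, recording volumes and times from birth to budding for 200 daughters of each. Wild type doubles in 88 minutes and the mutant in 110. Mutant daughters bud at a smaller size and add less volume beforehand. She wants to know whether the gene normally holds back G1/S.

**1. Does the smaller gain reveal a lost inhibitor?**

No. At these growth rates, equally sized newborns spend similar times in G1. Log gain is growth rate times duration, so slowing alone lowers it by a fifth.

**2. What should she calculate?**

She should bin daughters by birth volume and average the mutant-minus-wild-type differences in median G1 minutes. A negative score beyond wild-type replicate variation supports her idea.

**3. Could a volume score also miss something?**

Yes. If this mutant's G1 were a quarter longer, its gain would look normal despite the delay.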